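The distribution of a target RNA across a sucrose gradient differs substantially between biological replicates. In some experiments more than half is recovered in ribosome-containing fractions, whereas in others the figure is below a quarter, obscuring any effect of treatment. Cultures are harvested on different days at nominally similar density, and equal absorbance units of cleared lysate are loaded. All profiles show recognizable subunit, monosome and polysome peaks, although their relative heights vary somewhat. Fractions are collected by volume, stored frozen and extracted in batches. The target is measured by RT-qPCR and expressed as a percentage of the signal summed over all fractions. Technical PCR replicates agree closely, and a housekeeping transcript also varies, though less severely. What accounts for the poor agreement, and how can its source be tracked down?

The likeliest cause is variation in translational state at harvest, since the peak heights and housekeeping transcript also move. Uneven RNA recovery comes next, followed by shifting fraction boundaries.

Start by plotting the target's ribosome-associated percentage against the polysome-to-monosome area ratio from existing traces. A correlation points to culture or lysis, while little correlation suggests later processing.

- Culture and harvest differences can affect a regulated RNA much more than a housekeeper. Seed counted cells, feed two hours before harvesting at 60 to 70% confluence, and lyse each plate promptly in cold buffer with 100 µg/mL cycloheximide and RNase inhibitor.
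- Recovery and reverse transcription vary with sucrose content and batch, which PCR replicates cannot reveal. Add equal spike-in RNA to every fraction before extraction and normalize to it. Dilute dense fractions two- to threefold, add glycogen, and reverse transcribe equal volumes rather than equal masses.
- Fixed volumes can put the same peak in different tubes. Realign existing data to the traces and score 80S separately from polysomes.

If the source remains unclear, split one lysate across three gradients and extract them on different days. Disagreement implicates processing, while agreement implicates the cultures or harvest. Check RNA integrity too, as nicking removes long transcripts from polysomes first.

Should daily variation persist, process control and treated samples together and analyze paired differences across at least four replicates.

If the target is a small noncoding RNA and these measures fail, it may be dissociating from ribosomes during lysis or centrifugation. Test whether retention improves after fixing cells with 0.5, 1 and 2% formaldehyde for 10 minutes at room temperature. Quench with glycine, sonicate to lyse and reverse the crosslinks before extraction. Expect broader peaks.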